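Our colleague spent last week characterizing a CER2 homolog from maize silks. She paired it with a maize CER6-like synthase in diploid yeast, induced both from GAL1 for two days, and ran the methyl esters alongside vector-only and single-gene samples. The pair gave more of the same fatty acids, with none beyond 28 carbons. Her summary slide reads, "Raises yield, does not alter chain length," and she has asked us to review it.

That slide could deny the protein an activity it really has. With maize pairs, two days of galactose induction can raise yield while concealing the step to 30:0. She should rebuild the pair and controls with the constitutive GPD promoter on high-copy plasmids, then harvest after 72 hours at 30°C in selective glucose medium, using a wild-type diploid. After verifying that trace 30:0 is detectable, she can claim extension if only the pair makes it. The words "does not alter chain length" should go while other conditions and a second diploid remain untested.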